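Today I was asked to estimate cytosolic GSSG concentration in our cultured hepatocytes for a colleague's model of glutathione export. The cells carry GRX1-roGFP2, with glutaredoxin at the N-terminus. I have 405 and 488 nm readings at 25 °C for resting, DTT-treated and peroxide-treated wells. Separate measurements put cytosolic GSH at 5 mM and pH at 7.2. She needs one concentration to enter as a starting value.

GSSG depends exponentially on potential, so the sensor midpoint matters greatly. I could borrow free roGFP2's −280 mV, reasoning that glutaredoxin only catalyses. But fusion changes the protein, and this construct sits near −290 mV. Borrowing would inflate GSSG roughly twofold.

I will subtract background and calculate the 405/488 ratios. DTT gives Rred, peroxide gives Rox, and k is oxidized over reduced intensity at 488 nm. Then OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], which I trust only between about 0.1 and 0.9.

Next comes E = −290 + 12.85 ln[OxD/(1 − OxD)] − 11.8 mV, including the pH correction. Glutathione's standard potential of −240 mV becomes −251.8 mV at this pH, so in molar units:

[GSSG] = (0.005)² × exp[(E + 251.8)/12.85]

The shift rests on limited evidence. I can check it by titrating free and fused proteins together in degassed DTT redox buffers at pH 7.0 for 2–3 hours. My colleague will get the assumed midpoint and pH along with her concentration.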